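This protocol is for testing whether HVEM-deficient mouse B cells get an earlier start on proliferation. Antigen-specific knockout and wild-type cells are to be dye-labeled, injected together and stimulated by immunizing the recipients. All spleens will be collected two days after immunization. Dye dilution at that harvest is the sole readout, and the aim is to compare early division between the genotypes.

Compare the knockout cells directly with their wild-type partners in each recipient. Those partners still divide normally on day two, so they are a suitable baseline for this harvest.

By day three, wild-type cells sharing a host with HVEM-deficient cells can divide less, enough to explain most of the gap. In chimeras around day twelve, they can also carry an affinity-improving mutation more often. Such experiments need parallel wild-type:wild-type mixes, with each population compared against its counterpart. This protocol finishes before the shift appears.

1. Prepare B cells from age- and sex-matched donors with distinguishable allotypes. Matching limits unrelated donor differences, and the markers let you separate the populations afterward.

2. Mix the cells equally and label them together, so that both receive the same dye exposure. Run an aliquot to confirm the input ratio and starting brightness.

3. Give every recipient the same cell dose. Leave one unimmunized in each experiment to locate the undivided peak, and immunize the rest identically.

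4. Harvest 48 hours after immunization. Keep to this time, because the choice of baseline depends on it and small timing differences alter early division profiles.

5. Gate live, single donor B cells and split them by allotype. Apply the same division boundaries to both, so that gating cannot create a difference.

6. Calculate the divided fraction within each population, then subtract wild-type from knockout for each mouse. Pairing removes much of the variation in how well individual hosts were immunized.

7. Estimate the mean difference and its confidence interval, blocking by experiment. Count mice as replicates, because cells in one spleen share an environment.

Report this paired difference as the effect of HVEM loss on division at day two.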